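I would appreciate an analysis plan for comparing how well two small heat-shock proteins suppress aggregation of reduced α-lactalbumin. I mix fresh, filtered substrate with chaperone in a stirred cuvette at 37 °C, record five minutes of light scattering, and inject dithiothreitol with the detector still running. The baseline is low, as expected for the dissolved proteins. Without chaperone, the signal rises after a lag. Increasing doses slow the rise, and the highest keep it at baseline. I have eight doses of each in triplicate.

The standard analysis ranks additives by how much they slow the scattering rise, and its weakness is that it misses damage done before recording begins. In a thawed sample, for example, existing aggregates may stop growing and give a flat line despite heavy precipitation, so the sedimented fraction must decide the dose. That weakness does not apply here. You trigger aggregation with the detector running, from a measured baseline of dissolved protein. Large aggregates would have to raise the signal as they formed, so go ahead with the standard analysis.

1. Subtract each run's own baseline, which includes the chaperone's contribution, and set time zero at the injection. Exclude any brief mixing spike.

2. Fit a straight line to the early rise after the lag, using the same rule for every run. Call its slope v, and note the lag separately. Leave out late readings, when very large particles can distort the signal.

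3. Divide each slope by v₀, the mean slope without chaperone from the same session. Substrate concentration, dithiothreitol concentration, temperature and stirring should match across runs.

4. For each chaperone, fit v/v₀ = 1/[1 + (L/L₅₀)^h], where L is its concentration, L₅₀ is the concentration that halves the rate, and h is the steepness. Express both chaperones on the same basis, such as molar subunit concentration. Check that your doses bracket L₅₀ and that the residuals show no trend.

5. Compare the L₅₀ values with their confidence intervals. The lower value identifies the more potent suppressor of aggregation in this assay. If the steepness differs appreciably, show both complete curves.

6. Report the lowest dose that holds the signal at baseline, together with the observation time, since a longer run might reveal a delayed rise.

You can conclude that those doses prevented detectable large aggregates over that period, without adding a centrifugation series. The reduced substrate may be held in soluble complexes with the chaperone, so describe the result as suppression of aggregation and make no claim about native folding.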